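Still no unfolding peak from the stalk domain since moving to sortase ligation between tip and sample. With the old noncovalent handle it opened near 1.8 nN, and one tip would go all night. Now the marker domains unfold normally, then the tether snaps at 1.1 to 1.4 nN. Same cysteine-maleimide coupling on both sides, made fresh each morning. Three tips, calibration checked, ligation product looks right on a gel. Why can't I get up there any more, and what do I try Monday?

The likeliest weak link is the fresh cysteine-maleimide adduct, which can break in this range until its ring hydrolyses open. Stretching promotes that hydrolysis. Your old handle let go reversibly, so the same anchors, especially on the tip, were loaded all night and probably strengthened with use. Now every ligated tether is pulled to destruction on its first pull, with its rings mostly still closed. The sortase junction is an ordinary peptide bond and should hold.

If you don't need covalent pickup, the surest route to the stalk peak is the old handle. Even good covalent tethers start failing around 2 nN, so a reusable handle may give you more stalk events anyway.

To keep sortase, couple tips and slides on Friday, rinse, and leave both in 50 mM borate, pH 8.5, over the weekend, since one untreated end limits the whole tether. Room temperature hydrolyses faster if the proteins tolerate it, so check that the markers still unfold normally. On Monday, return to your ligation buffer, with calcium if your sortase needs it, and compare against a fresh pair at the old pulling speed. Higher ruptures and a returning stalk peak would confirm the weak link. Prepare spare tips, since each covalent rupture uses up a site.

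If nothing improves, hydrolysis may be incomplete or another link weak, so run the old handle on the same soaked chemistry. If that also fails, suspect soak damage or the silane or PEG batch. If it works, check that the new construct still puts the stalk in the load path, and that tethers disappear without sortase, since a gel only proves ligation in solution.

The fallback is maleimide-free anchoring at both ends.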